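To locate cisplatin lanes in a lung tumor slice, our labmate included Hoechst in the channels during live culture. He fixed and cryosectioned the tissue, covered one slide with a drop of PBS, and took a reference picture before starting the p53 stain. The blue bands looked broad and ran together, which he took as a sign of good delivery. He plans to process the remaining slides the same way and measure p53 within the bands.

That reference picture came one step too late. PBS alone can spread Hoechst to all nuclei, even in fixed tissue, so the broad bands cannot be trusted to show delivery. He should warm the remaining slides in a closed container with desiccant, air-dry them in darkness, and capture the bands and tissue outline with nothing on the sections. He can then stain, align by holes and edges, and measure p53 at the lane positions recorded dry. The evidence for this effect is qualitative, but rephotographing a dry spare after adding PBS will show whether it occurs here.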